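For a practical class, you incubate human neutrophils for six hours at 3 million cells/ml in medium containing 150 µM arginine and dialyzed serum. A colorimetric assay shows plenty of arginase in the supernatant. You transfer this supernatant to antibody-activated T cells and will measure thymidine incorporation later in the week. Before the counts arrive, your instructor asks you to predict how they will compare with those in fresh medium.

1. What processes produce these counts?

Two compete. Neutrophils release a small stimulatory factor within minutes, while their arginase removes arginine slowly, prevailing after roughly 48 to 72 hours of conditioning.

2. What should you predict?

Expect higher counts, even without an inhibitor. Six hours favors stimulation, and transferred arginase, however active in an assay, need not exhaust arginine before T cells divide.

3. How would you find the reversal?

Compare 30-minute, 24-hour, 48-hour and 72-hour supernatants with activated medium controls. Evidence for the timing is limited, so your crossover may differ.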